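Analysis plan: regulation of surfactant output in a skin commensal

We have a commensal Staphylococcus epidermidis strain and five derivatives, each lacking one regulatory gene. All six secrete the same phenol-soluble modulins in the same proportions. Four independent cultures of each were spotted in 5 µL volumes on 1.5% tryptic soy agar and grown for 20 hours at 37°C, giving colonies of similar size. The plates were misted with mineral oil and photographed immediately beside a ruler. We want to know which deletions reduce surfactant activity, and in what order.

Halo width will be the outcome used to rank the strains.

A halo reflects both the activity of a surfactant and how far it travels over agar. This matters when isolates make different molecules, because one whose peptides stay near the colony can have a narrow halo despite a highly active colony extract. Such panels need a second assay, in which drops of colony extract spread on Parafilm. Our six strains secrete the same mixture, so none has the advantage of more mobile molecules. The existing photographs are sufficient.

1. Code the images so that the person measuring them does not know the genotype, and set the scale from the ruler.
2. Measure from the colony edge to the halo edge in four directions at right angles. Average these to obtain one width per culture. Record an absent halo as zero, and omit any direction in which the halo meets a neighbor or the plate wall.
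3. Plot all four culture values for each strain, with their mean and standard deviation. The independent culture is the unit of replication.
4. Subtract the parent's mean width from each mutant's mean width. Obtain 95% confidence intervals with Dunnett's procedure, provided the scatter is similar across strains. Otherwise, use Welch comparisons with a Bonferroni adjustment.
5. Order the mutants from the largest reduction to the smallest, treating differences within replicate error as ties.

We will interpret a reliably narrower halo as reduced surfactant activity under these growth conditions. Effects will be reported in millimeters, since the assay does not measure peptide concentration and half the width need not mean half the peptide. A mutant with no visible zone will be described as having no detectable halo.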